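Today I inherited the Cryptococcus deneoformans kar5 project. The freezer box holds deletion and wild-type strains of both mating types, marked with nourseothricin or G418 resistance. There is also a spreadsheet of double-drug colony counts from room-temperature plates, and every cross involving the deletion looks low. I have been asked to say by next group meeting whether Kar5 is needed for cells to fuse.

I cannot answer from counts, since they reflect fusion times outgrowth. Nuclei often merge early here, so being able to make dikaryons guarantees nothing. I should expect three- to fourfold fewer colonies even with one mutant parent and normal cell fusion.

I'll label one parent and check about 100 tube-linked pairs per cross at 24 hours for shared fluorescence. That fraction relative to wild type gives F, and relative colony frequency gives R. If F is normal and pairing is comparable, R/F estimates outgrowth. Before claiming arrest, I need to watch individual products.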